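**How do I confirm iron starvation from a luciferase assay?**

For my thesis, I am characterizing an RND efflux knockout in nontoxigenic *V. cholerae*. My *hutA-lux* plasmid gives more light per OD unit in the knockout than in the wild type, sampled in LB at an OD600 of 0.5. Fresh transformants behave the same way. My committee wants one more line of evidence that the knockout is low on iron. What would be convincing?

The usual first move is to add iron and watch the light fade. It probably will, but that happens under two different explanations. Besides being Fur-repressed, *hutA* is induced by Cpx, an envelope stress pathway that efflux knockouts activate, apparently by retaining vibriobactin. Extra iron shuts that pathway down, and so does removing vibriobactin synthesis.

What would convince me is a rise across Fur operons that doesn't need CpxR. Build *irgA*, *tonB1* and *vibF* fusions and read them beside *hutA* in the wild type, the knockout, a *cpxR* deletion and the combined mutant. Add *cpxP* to monitor the stress response. For each fusion, compare knockout divided by wild type with combined mutant divided by *cpxR* deletion.

If several Fur fusions are high in both comparisons, you have support for derepression. More likely, only *hutA* will be high, and only in the first. Then tell your committee that Cpx explains it and nothing indicates iron limitation in LB.

Before trusting a flat fusion, test it in each strain with roughly 130 µM dipyridyl for an hour, including an equimolar iron control.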